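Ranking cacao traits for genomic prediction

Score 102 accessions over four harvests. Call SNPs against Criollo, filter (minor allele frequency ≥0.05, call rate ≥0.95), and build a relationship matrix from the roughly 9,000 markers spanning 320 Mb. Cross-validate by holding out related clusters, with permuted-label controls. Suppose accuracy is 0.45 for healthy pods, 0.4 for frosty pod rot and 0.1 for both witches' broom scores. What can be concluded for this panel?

I'll check first whether markers or accessions run short. Nine thousand markers over 320 Mb give one per 36 kb or so, which could miss individual loci but is ample for estimating relationships. Having only about 80 training accessions per fold is the tighter limit, and all traits share it.

Could close relatives inflate the scores? Holding out related clusters largely removes that route, and permutation supplies the chance level.

That leaves sampling noise. With 102 accessions, a correlation has a standard error of roughly 0.1, somewhat more with clustering. Thus 0.45 and 0.4 sit around four standard errors above zero, while 0.1 sits around one. Differences between traits carry an error of roughly 0.13, so I'd take gaps of 0.3 to 0.35 seriously and ignore the gap of 0.05.

I conclude that healthy pods and frosty pod rot are moderately predictable across this panel's clusters and are jointly the best candidates for genomic prediction, assuming the permutations fall near zero as expected. Neither witches' broom score shows useful prediction with these data and this model. That ranking stands for this panel and these harvests, without implying that witches' broom resistance lacks a genetic basis.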